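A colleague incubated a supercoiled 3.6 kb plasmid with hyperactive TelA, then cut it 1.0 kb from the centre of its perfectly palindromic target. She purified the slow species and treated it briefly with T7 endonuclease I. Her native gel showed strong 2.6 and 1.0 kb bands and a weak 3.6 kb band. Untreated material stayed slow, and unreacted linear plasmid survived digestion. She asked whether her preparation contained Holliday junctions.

Read the 2.6 and 1.0 kb bands as consistent with a junction, given her clean controls. Although textbook cleavage leaves arms in pairs, hyperactive TelA junctions at perfect palindromes mostly yield separate arms, as if cut on all four strands, even in brief digests. A weak full-length band is therefore expected. Recloning with an asymmetric centre would not guarantee paired arms, since the same construct can give either outcome. The evidence for this behaviour is qualitative and overdigestion is not excluded, so she could check with diluted nuclease and earlier samples.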